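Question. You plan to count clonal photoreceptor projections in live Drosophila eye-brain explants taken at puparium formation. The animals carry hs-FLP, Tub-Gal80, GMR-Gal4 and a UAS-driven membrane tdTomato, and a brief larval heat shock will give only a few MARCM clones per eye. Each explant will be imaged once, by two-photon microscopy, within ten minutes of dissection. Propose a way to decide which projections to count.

Model answer. Deterioration in culture is the obvious concern, but a single stack taken so promptly leaves little time for it.

More important is that cells outside clones contain both activator and reporter, and are distinguished only by an inhibitor. Holding a protein in check is less dependable than removing it, and the activity that survives can be substantial. Mouse fibroblasts with p53 inhibited by large T antigen still turn on its target genes under prolonged, severe DNA damage, probably because the restraint is partial.

Here the inhibitor is Gal80 and the output is a red axon. Counting everything red would include any neurons that escape, and with so few clones, even one extra projection would be a large overestimate.

There is a specific candidate. In third-instar MARCM with GMR-Gal4 and UAS-mCD8-GFP, Bolwig's nerve is labelled despite Tub-Gal80, so clone-free preparations show one bundle through the optic stalk into the brain. This is unexplained, and should be suspected, though not assumed, with another stage and reporter.

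I would first image unshocked animals of the full genotype at the same stage and settings, looking for a bundle that crosses the disc without cell bodies there. In experimental stacks covering disc, stalk and lobe, I would exclude that nerve and count only projections traceable to red disc cell bodies. Explants with no labelled disc cells should then score zero.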